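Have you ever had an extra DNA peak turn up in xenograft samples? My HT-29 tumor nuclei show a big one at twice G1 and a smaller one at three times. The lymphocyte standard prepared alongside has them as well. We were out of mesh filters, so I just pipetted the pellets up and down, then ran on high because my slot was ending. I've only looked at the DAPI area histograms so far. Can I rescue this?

Those are almost certainly doublets and triplets, given the peak at three times G1 and the same pattern in your lymphocytes. Skipping the filter and running fast both contribute.

You can probably rescue the data if DAPI width or height was saved. Plot either against area and gate out events with high width or low height for their area, using the lymphocytes as a guide. The triplet peak should vanish, leaving mostly real G2/M or tetraploid nuclei at twice G1.

If you only saved area, ModFit's aggregate modeling gives an estimate, but I'd rerun before calling ploidy. Pass leftover or fresh nuclei through 35 to 40 µm mesh (strainer-cap tubes work), dilute to about a million per mL, and run on low at around 200 events per second, recording area, height and width.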